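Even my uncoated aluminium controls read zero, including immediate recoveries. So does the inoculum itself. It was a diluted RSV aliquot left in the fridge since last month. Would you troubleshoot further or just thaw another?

Thaw another. RSV is fragile, and a month diluted in the fridge could easily leave nothing detectable. With the inoculum negative too, this run says nothing about your surfaces.

1. Thaw a stock aliquot from the −80 °C freezer quickly at 37 °C, put it on ice and dilute just before use.
2. Titrate it on healthy, subconfluent cells alongside an immediate recovery from aluminium before committing coated samples.
3. If the fresh inoculum also reads zero, check the cells, incubation time and staining with a known good stock. If only the coupon reads zero, look at elution.

Keep single-use aliquots from now on, and titrate the inoculum on every test day.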